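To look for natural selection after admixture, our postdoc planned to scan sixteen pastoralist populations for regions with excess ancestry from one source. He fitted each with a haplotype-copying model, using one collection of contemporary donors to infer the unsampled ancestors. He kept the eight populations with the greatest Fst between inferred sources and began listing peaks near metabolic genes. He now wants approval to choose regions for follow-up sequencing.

The population filter should be redone before any peaks are chosen. A selection scan needs accurate local ancestry, and source Fst can be almost uninformative about that. The model relies on donors being closer to one source than the other, so he may have kept blurred fits and discarded useful ones.

He should return to all sixteen, reconstruct the sources from the likeliest segment assignments, and set aside fits with a nearly empty minor source. Next he needs each panel's Fst to the two sources, F₁ and F₂. These should be Weir–Cockerham estimates with site-specific counts, dividing summed numerators by summed denominators. The populations can then be ranked by panel contrast:

Rst = mean over panels of (F₁ − F₂)² / [0.5 × (F₁ + F₂)].

Peaks deserve more trust where Rst and expected accuracy are both high. Confident calls with low Rst need checking, since weak panels can inflate the model's estimate of its own accuracy.

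Rst has no validated cutoff, and its link to accuracy is modest and thinly documented. Before ordering sequencing, he should measure call accuracy in simulated mixtures whose true sources are left out of the donor collection.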